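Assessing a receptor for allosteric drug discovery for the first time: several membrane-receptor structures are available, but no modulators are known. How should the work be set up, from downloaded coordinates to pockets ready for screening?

I'd map every distinct receptor state, shortlist pockets that rank well in any, and validate the procedure on related receptors with known modulators.

- Choose active and inactive structures, ideally better than 3 Å, checking for mutations and missing regions.
- Remove fusions, antibodies, signaling partners, waters, lipids and ligands, noting where lipids sat. Restore mutations, rebuild side chains and short loops, protonate at pH 7.4, and minimize with restraints.
- Orient each structure with OPM or PPM to identify the membrane boundaries.
- Run FTMap, FTSite and either fpocket or SiteMap, then repeat with the orthosteric site blocked to reveal weaker sites.
- For a GPCR, map the seven-helix domain and shortlist intrahelical or intracellular pockets in the unblocked top three of FTMap or FTSite, summing adjacent hot spots before rejecting any. FTMap's usual 16-cluster cutoff came from soluble proteins and can reject real allosteric pockets.
- Process two or three control receptors identically, widening the rank limit if their interior sites are missed. Yours may be harder to find without a modulator-bound structure.
- Keep two or three sites that are enclosed, accommodate a lead-sized molecule and offer polar contacts. Favor those that change with activation, and discard any created by construct gaps.

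If nothing convincing appears, try mixed-solvent dynamics in a bilayer, starting with three to five runs of a few hundred nanoseconds. This is better for cryptic and lipid-facing sites.

For screening, keep three to five conformations per pocket, with docking boxes about 20 to 25 Å across. Pilot a few thousand compounds, and arrange a functional assay early, using agonist at EC20 for enhancers and EC80 for inhibitors, since mapping cannot establish allostery.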